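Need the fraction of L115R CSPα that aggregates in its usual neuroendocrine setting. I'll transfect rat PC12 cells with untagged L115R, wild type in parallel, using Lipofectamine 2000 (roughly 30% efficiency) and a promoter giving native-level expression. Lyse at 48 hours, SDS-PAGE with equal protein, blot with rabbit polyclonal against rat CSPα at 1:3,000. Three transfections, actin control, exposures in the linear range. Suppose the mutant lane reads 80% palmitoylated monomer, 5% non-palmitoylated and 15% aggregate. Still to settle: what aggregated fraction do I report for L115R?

Report no aggregated fraction for L115R from this blot. The 15% is a share of all CSPα in the lane and probably underestimates mutant aggregation severalfold.

PC12 cells make their own CSPα, which the antibody detects and which runs with the untagged palmitoylated monomer. Could that be a minor contribution? Not with native-level expression in only 30% of cells. There are roughly 0.3 units of mutant per unit of endogenous protein, so the mutant is about 23% of the total. Most of the 80% monomer band is therefore endogenous.

If the aggregate were all mutant, the fraction would be 15/23, or roughly 65%. That is only a rough guide, because efficiency and expression are approximate and mutant aggregates can recruit wild-type protein. The wild-type transfection carries the same background, and replicates and actin normalisation don't remove it.

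Repeat with epitope-tagged L115R and wild type and blot for the tag, or use untagged constructs in CSPα-knockout PC12 cells. Then report aggregate divided by the sum of all three forms.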